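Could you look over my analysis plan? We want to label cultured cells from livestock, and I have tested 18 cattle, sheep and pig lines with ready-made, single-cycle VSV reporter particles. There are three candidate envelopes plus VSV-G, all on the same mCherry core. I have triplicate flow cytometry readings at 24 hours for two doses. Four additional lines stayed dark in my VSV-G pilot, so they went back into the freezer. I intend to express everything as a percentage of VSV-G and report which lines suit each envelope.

Thaw those four lines and test every envelope on them. Your pilot cannot distinguish a cell that fails to support the core from one that simply does not admit particles through VSV-G. The second kind may be labelled very efficiently by one of your candidates. Since the core is shared, red cells from any candidate show that the line can report entry.

Here is how I would finish the work.

1. With only three candidates, add a second broadly active control envelope that uses a different receptor. Plate equal cell numbers, and include one fixed susceptible reference line in each run.
2. Give each line replicate wells of dose-matched envelope-free particles, and set its detection threshold from them.
3. Keep any line that reproducibly clears its threshold with any envelope. Its failures with other validated stocks, including VSV-G, point to entry blocks.
4. Read negatives again at about 72 hours. List lines that remain dark with everything as unresolved. A block after entry grows more plausible as unrelated envelopes fail, but locating it takes an independent entry assay.
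5. Repeat saturated conditions with tenfold less stock, diluting further if necessary. From the positive fraction p, calculate m = −ln(1 − p) and T = (m − m_background)/v, where v is stock volume.
6. Report log10(T_line/T_reference) for each stock, showing VSV-G beside the others and giving upper bounds for undetected entry. This replaces your percentage of VSV-G, which would make a candidate look five times better wherever VSV-G entry happened to be five times worse.
7. Where just one envelope works, confirm its specificity with a blocking antibody or receptor knockdown.

The reasoning rests on a few resistant lines and replicating VSV. It should carry over to your particles, but only the retest will tell you whether these candidates succeed. The formula is a convention, so check that your two doses give similar T values when both are unsaturated.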